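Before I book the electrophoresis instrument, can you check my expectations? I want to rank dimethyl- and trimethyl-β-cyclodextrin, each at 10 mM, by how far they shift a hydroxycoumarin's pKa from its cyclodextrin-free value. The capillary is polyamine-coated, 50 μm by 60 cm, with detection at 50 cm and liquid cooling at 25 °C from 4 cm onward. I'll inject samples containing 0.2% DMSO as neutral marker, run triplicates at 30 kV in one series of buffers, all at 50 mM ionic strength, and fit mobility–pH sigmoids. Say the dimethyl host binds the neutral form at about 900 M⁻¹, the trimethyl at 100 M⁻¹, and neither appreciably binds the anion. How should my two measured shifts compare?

Once injected into buffer containing host, the coumarin exchanges rapidly among free acid, bound acid and free anion. Both neutral forms travel with the electroosmotic flow, so subtracting the DMSO mobility leaves a signal proportional to the anion fraction. With host in excess, binding raises the apparent pKa by log(1 + K[host]). At 10 mM, that is log 10 for the dimethyl host and log 2 for the trimethyl.

The sample first crosses the uncooled inlet, where heating could alter ionisation and viscosity. A rough conductivity of 0.4 S/m gives 40 µA, or 2 W/m, implying a few degrees of warming in the cooled section and more at the inlet. However, the inlet is only 8% of the path to the detector, and pKa values typically move just 0.01–0.02 per degree or less. Buffers of equal ionic strength can heat differently, but the same series underlies all three curves, so much of that distortion cancels. A residual of roughly several hundredths cannot close a gap of 0.7.

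Farther along, some anion could adsorb to the cationic coating, while cyclodextrin slightly increases viscosity. Adsorption strong enough to matter should show as marked tailing, and a uniform viscosity change alters the sigmoid's height without moving its midpoint. Any DMSO entering a host remains neutral and still marks the flow.

The measured shifts should therefore be about +1.0 for dimethyl-β-cyclodextrin and +0.3 for trimethyl-β-cyclodextrin, a clear ranking. The booking can go ahead, with buffers extending about three pH units above the free pKa to capture the most shifted plateau.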